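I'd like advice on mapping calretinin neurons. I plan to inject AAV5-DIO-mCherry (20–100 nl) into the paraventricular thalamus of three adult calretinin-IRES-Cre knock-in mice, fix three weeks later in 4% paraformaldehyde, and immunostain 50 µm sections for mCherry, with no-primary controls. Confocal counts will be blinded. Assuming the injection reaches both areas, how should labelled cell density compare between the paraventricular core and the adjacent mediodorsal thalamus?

Cre-dependent viral mapping works best in adult neurons that take up the vector well, with a driver that follows the endogenous gene and a target that differs clearly from its surroundings. Your preparation fits those requirements. AAV5 transduces thalamic neurons, three weeks is enough for expression, and the IRES knock-in ties Cre to calretinin transcription. Because the reporter arrives in adulthood, cells that expressed calretinin only during development will not be marked, as they could be in a reporter cross.

One risk is that the method reports viral exposure as well as Cre. A small injection centred on the paraventricular nucleus gives the mediodorsal nucleus a lower dose, which could exaggerate the contrast. To create the contrast by itself, though, it would have to conceal a dense mediodorsal calretinin population. Calretinin is abundant in the mouse midline thalamus and sparse in the mediodorsal nucleus proper, and you are assuming coverage of both, so dose should affect only the exact ratio.

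The other risk is low-level Cre-independent expression from the DIO vector, which immunostaining can amplify and a no-primary control will not reveal. At ordinary titres this usually gives scattered, faint cells. It might raise a low mediodorsal count, but it is very unlikely to approach the paraventricular density.

You should therefore see a much higher density of mCherry-positive cell bodies in the paraventricular core, with a fairly steep fall to sparse labelling in the adjacent mediodorsal thalamus. Expect a few cells along the border and some labelling in neighbouring midline nuclei, such as the intermediodorsal nucleus, if the virus reaches them. Draw the boundaries from anatomical landmarks independently of mCherry, so that those midline cells are not assigned to the mediodorsal nucleus, and count somata rather than total fluorescence, which also includes labelled processes.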